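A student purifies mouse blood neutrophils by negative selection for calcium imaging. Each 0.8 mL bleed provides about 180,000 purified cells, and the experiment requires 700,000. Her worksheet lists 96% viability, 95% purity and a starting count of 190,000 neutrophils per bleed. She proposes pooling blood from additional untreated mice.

1. What is her recovery? Dividing purified by starting neutrophils gives 180,000 / 190,000, or about 95%.

2. Would depleting the donors' platelets help? It can when platelets bound to neutrophils cause losses during selection, as often happens with mouse blood. She loses almost nothing, so there is no reason to deplete. Her yield is limited by the number of cells in the blood.

3. How should she proceed? She should pool untreated donors as planned. Dividing 700,000 by 180,000 and rounding up gives four mice.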